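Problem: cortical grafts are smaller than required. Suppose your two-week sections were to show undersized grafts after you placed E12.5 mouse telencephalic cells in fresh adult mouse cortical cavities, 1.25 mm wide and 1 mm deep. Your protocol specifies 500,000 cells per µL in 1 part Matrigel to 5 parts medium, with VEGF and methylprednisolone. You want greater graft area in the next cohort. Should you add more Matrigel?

Yes. Extra Matrigel becomes a liability in this model at 1:3 or 1:2, where gaps are common and sizes are less consistent. You are starting from 1:5, so a modest increase is the right correction. Grafts at 1:4 are larger than those at 1:5.

1. Make the carrier at 1:4. For 60 µL, combine 12 µL of Matrigel with 48 µL of medium on ice, keeping the final supplement concentrations unchanged. Stop at that ratio, since size falls again at 1:3.

2. Keep the cells at about 500,000 per µL, so that only the carrier changes.

3. When the bleeding has ended, fill the cavity with 1.23 µL. Replace absorbed fluid with about 0.5 µL more suspension.

4. Give it 10–30 minutes to gel, then seal. These volumes and times are practical choices and have not been shown to beat others.

5. Assess setting at the graft site, with cells present. If a low-protein lot is still liquid after adequate time and warmth, with bleeding controlled, raise the Matrigel further.

6. Confirm the gain yourself, as outcomes are not the same in every lab. Graft several animals at each of 1:4 and 1:5, matching lot, density, volume and handling. Score area, gaps and variability blind after two weeks. If gaps appear with both, look at bleeding control, topping off and the temperature during delivery.

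7. Check vessel density against the ungrafted hemisphere. With 1:4, it is roughly half that of intact cortex at four weeks. Your 1:5 mix may come nearer to normal, but that advantage is uncertain, so keep a 1:5 group in later work if vessels are a priority.

Your goal here is graft size, so add the Matrigel and proceed at 1:4, unless your comparison shows 1:5 doing just as well.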